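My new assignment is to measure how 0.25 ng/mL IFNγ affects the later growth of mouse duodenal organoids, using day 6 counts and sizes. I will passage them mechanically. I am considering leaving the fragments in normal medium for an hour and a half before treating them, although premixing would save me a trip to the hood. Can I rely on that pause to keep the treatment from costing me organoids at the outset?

Yes, for this experiment I can. I have mechanically passaged mouse small-intestinal organoids and a dose of 0.25 ng/mL, and under those conditions waiting 90 minutes avoids the drop in viable counts on day 6.

Premixing would be a poor saving. Exposure within five minutes of the split can leave fewer fragments established, and I could end up describing sparse wells as poor growth. Perhaps freshly damaged stem cells are more sensitive, or perhaps the cytokine has easier access early on. The pause works without my knowing the reason.

I should not stretch that yes to a higher dose, another species or an enzymatic split. I also give up seeing what IFNγ does in the first minutes, which is acceptable because I was asked about later growth.

So I will write the seeding time on the lid and put the plate away in untreated medium. Once a full 90 minutes have passed for the last well seeded, I will go back and add IFNγ and vehicle.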